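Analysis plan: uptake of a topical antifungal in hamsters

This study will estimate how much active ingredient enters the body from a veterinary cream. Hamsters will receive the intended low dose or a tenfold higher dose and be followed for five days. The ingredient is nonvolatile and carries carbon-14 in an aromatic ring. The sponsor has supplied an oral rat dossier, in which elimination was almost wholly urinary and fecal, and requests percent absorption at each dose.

The customary choice would be to copy the rat design and total the excreta and body residues. However, ring carbon that rats scarcely exhale can become CO₂ in another species. In mice, breath can carry around a quarter of the label absorbed from a small dermal dose, more than even their oral data would suggest. That evidence is sparse and provides no hamster correction, so both groups will have expired air measured throughout.

Each animal will occupy a sealed, ventilated glass metabolism chamber, with the cream protected from grooming. Outflow will pass through four iced traps, two of isopropanol followed by two of 1 N NaOH. These will be replaced and individually counted at 4, 8, 12 and 24 hours and daily thereafter, or sooner upon breakthrough.

Absorption will comprise CO₂, exhaled volatiles, urine, cage rinse, feces, gut contents, tissues and carcass. Washed treated skin will appear separately as potentially absorbable. We will target 90–110% recovery and judge any deficit against the absorbed amount. An animal-free dosed chamber will test for evaporation.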